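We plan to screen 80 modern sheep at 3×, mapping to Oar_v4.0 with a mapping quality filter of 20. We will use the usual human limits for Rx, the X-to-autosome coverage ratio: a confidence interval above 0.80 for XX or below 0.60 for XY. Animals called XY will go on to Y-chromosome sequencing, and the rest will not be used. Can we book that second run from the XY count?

You are importing thresholds from another species, which causes trouble when the new values shift across a boundary that matters. Sheep do shift on this assembly, possibly because it is incomplete. Rams sit near 0.42 and ewes near 0.74, so typical ewes go unassigned. Identifying both sexes takes cutoffs drawn from those clusters, starting at 0.65 for XX and 0.50 for XY.

Your booking, however, depends only on who falls below 0.60. Rams still do, ewes still don't, and an unassigned ewe is left out just as a recognised one would be. Run the screen as written and book one slot for each XY call.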